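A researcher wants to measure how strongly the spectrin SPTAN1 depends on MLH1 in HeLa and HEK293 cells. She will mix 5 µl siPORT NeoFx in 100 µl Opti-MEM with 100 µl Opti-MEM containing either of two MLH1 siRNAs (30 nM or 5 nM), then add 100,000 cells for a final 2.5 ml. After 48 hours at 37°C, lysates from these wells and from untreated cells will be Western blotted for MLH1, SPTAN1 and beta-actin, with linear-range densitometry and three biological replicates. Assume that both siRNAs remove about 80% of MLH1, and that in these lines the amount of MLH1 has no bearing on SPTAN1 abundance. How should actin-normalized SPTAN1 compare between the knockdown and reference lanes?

Since MLH1 has no bearing on SPTAN1 here, any difference would have to come from the treatment itself. Your reference cells receive neither reagent nor RNA, so it is fair to ask whether transfection stress could lower SPTAN1, particularly as this spectrin is cleaved by caspases and calpain in injured cells.

To produce a convincing drop, say 30%, a substantial share of the harvested cells would have to be degrading spectrin, or its synthesis would have to fall selectively relative to actin. Yet 5 µl of reagent in 2.5 ml is an ordinary dose, 5–30 nM siRNA is modest, and both lines generally tolerate transfection well. Short duplexes provoke little interferon response in them. Spectrin and actin are also both abundant, fairly long-lived proteins, so a mild general slowing of synthesis should barely move their ratio in 48 hours.

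A sequence-specific off-target effect is possible, more so at 30 nM, but nothing points to SPTAN1 as a target, and two different siRNAs are unlikely to share it.

You should therefore expect actin-normalized SPTAN1 to be about the same in knockdown and untreated lanes, a ratio near 1.0 within ordinary blot scatter, for both siRNAs and both lines, while MLH1 falls to about 0.2. A non-targeting siRNA control would be needed to attribute an unexpected drop to MLH1, but its absence doesn't change this prediction.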